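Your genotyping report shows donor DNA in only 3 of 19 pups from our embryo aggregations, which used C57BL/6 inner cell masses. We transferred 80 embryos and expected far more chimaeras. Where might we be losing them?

You are probably losing them at two points: only 24% of the transferred embryos became pups, and only 16% of those had detectable donor DNA. My best bet for both is poor ICM incorporation. A host that excludes its ICM gives an ordinary pup, while a badly integrated aggregate may implant and die.

Donor age is the first thing to check, because late or overnight-cultured ICMs develop an endoderm face that can stay outside in place of trophectoderm. Use early E3.5 blastocysts, keep immunosurgery brief, and aggregate immediately with 8-cell hosts, ideally one on each side. If you need intact late ICMs, place that face against a single host so it gets enclosed, using a reporter such as Pdgfra-H2B-GFP to find it. Transfer only well-formed blastocysts without excluded clumps, six to eight per horn, into recipients at 2.5 days post coitum.

Next, look at births per recipient. Entirely failed litters suggest recipient or transfer problems, which a control transfer of hosts alone would reveal. Strain also matters, as vigorous hosts can outcompete C57BL/6 cells, and albino B6 hosts may give a better balance.

Genotyping a single ear or tail sample can miss weak chimaeras, so compare the results with coat and eye pigment if the hosts are albino, and retest doubtful pups using a second tissue.

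The quickest check needs no recipients: dye-label a batch of ICMs and image the aggregates the next day. If donor cells remain outside despite younger ICMs, move to blastocyst injection.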